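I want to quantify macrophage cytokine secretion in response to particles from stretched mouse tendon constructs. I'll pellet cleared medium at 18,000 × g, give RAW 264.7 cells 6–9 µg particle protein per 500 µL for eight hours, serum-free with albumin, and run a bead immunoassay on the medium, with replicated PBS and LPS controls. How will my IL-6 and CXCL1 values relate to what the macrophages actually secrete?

I first ask what the particle wells contain that the PBS wells lack. Tendon cells can make IL-6 and CXCL1, and the beads cannot tell which mouse cell made them, so anything carried in would survive subtraction of the PBS control.

How much is plausible? Free cytokines do not sediment at 18,000 × g, so nearly all leave with the supernatant, and cytokine enclosed in vesicles is largely hidden from an assay without lysis. The dose is 12–18 µg/mL, so a rough allowance of 1 pg of accessible cytokine per µg would add only 12–18 pg/mL. That matters near the detection limit, but explaining a response of several hundred pg/mL would take much richer particles or a poorly drained pellet. A particles-only well would cheaply settle a marginal result.

I also consider whether samples and standards behave differently. Albumin limits adsorption, and the particles add little protein beside it, so standards diluted in the same medium should be a fair comparison.

I expect your values to be a good measure of the IL-6 and CXCL1 that the macrophages have secreted and that remain in the medium at eight hours. Multiply concentration by 0.5 mL for the amount per well, and read a clear rise over PBS as particle-induced secretion.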